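How much of what I put into a sample is still there after rinsing? I have been reading about myosin motors, whose partners are identified by catching the motor on beads and washing it. The firmest partner comes through, yet calmodulin, which occupies most of the sites, can be absent. It probably lets go too quickly. Any rinse could edit a mixture that way.

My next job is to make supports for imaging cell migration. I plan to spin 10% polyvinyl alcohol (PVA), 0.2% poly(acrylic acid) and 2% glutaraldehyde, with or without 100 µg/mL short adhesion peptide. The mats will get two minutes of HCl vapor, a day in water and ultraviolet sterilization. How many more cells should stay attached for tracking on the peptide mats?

I too am asking something loosely held to sit through a wash. My cured fibers are the firm partner, and my peptide is as easy to lose as calmodulin. It leaches steadily in water, so I should expect essentially no gain over plain PVA. I would have clumps and floating cells to track, and might conclude that I had picked the wrong peptide.

Adding more, which helps with calmodulin, does not solve this. The fix is one I could not have deduced, and its mechanism is unknown: a first soak in strong alkali retains the peptide without a coupling step. I will move both kinds of mat, still dry from curing, into 1 M NaOH for 12 hours at room temperature, handling it as a corrosive. Medium washes will follow until the pH matches fresh medium.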